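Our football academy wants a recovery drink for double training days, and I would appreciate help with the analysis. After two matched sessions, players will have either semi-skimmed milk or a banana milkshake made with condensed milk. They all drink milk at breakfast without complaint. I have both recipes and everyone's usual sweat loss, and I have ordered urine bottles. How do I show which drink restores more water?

Most people would start by comparing urine volumes, but that can flatter the milkshake. Following hard training, its heavier sugar load may be malabsorbed even by habitual milk drinkers, adding enough stool water to erase or reverse its lead.

Weigh stools after both drinks for at least four hours, and ask about later diarrhoea. For each player, subtract urine, stool water, sweat and respiratory losses from water consumed, excluding drink solids. Try stool water at 75–90% of stool mass, and report a changing ranking as unresolved. Evidence is limited, so presume neither outcome.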